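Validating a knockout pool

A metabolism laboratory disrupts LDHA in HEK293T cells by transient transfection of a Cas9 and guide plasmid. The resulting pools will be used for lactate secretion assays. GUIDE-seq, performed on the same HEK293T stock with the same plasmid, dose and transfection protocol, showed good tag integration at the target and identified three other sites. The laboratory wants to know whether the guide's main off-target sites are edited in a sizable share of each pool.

Amplify and sequence the target and the three GUIDE-seq sites in each pool, with mock-transfected cells as the control. At every locus, divide the reads containing an indel at the expected cut by all aligned reads, and compare the result with the control value. If a frequently edited site lies in a gene that could affect lactate production, choose another guide.

A hit list needs more caution when it is carried from one system to another, as when sites found in a plasmid-transfected line are used to judge primary cells treated with ribonucleoprotein. Sites can then change rank, and computationally predicted candidates must be sequenced alongside the hits in the primary cells. Here, discovery and application share their cells, nuclease, dose and delivery. The breaks were sampled under the very conditions that produce the pools, and frequent breaks are what tag capture detects best.

Report the editing frequency at each site, how the sites were found, and the detection limit. Rare edits elsewhere remain possible, but the ordinary follow-up answers the question being asked.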